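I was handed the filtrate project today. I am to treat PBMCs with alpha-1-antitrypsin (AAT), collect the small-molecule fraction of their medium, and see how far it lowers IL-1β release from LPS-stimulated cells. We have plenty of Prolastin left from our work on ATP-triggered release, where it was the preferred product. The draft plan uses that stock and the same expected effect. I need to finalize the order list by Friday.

First I must measure the stock's free thiols. I will exchange the buffer, assay fluorimetrically, subtract the blank and divide by protein molarity, with a known active lot alongside.

Our ATP experience points the wrong way, because oxidized AAT is the active form there. With LPS and filtrates, suppression follows free Cys232, so thiol-poor Prolastin will probably do little or nothing. Merely trimming the expected effect would leave me chasing almost zero.

I will order Zemaira, which is purified with a reducing step, check its thiols too, and take my effect size from piloting that lot.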